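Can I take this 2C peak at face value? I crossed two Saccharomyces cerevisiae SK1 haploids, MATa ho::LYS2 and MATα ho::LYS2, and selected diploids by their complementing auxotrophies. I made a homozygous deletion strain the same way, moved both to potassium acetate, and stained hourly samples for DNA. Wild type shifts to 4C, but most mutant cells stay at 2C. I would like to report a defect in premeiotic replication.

**Best answer:** Yes. A misleading 2C peak is a concern in fission yeast diploids made from ordinary h⁺ and h⁻ parents by ade6 complementation. Some of those cells express only one mating type, probably through switching, so that work calls for nonswitching parents with differently marked mat1 alleles. Your strains are budding yeast with HO disrupted in both parents, so they lack the endonuclease that initiates switching. Keep your diploids. Gate on single cells, confirm that the mutant is viable, and compare the 4C fractions over time in independent cultures.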